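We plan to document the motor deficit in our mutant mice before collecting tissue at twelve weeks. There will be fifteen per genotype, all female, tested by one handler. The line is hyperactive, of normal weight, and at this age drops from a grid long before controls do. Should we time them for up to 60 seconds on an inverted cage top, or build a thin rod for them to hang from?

Time to fall says nothing about technique, and any such score can hide a defect if something else keeps the score up. On a cage top, some impaired mice last as long as controls, probably by hardly moving and anchoring themselves with hind paws and tail. Those lines need their posture scored, and a rod that makes them raise their hindquarters and travel.

For that to happen, though, the substitute has to work. Your mutants fall early at the very age you will test, so whatever they try doesn't erase the difference. Use the cage top. Invert it over padding, record latency up to 60 seconds, and compare the genotypes as usual.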